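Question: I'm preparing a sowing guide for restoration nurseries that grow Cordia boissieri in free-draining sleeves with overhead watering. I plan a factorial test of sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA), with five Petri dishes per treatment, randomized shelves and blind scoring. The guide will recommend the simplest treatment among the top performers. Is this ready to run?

Best answer: Your measurements all come from one setting, while your recommendation is for another. Methods have different working ranges, so a uniform test shortchanges those whose range lies elsewhere, however carefully you randomize. Chemists meet this when they compare light-driven catalysts in a DMSO-rich solvent: one of them, deazaflavin, degrades faster there and looks worse than it would in the buffer where it is used.

Your dishes will probably nominate GA alone. In irrigated soil, possibly because it washes off before entering the stone, it gives only about one seedling per ten seeds. Acid, GA and IBA together give around five, although acid looks useless on average in dishes and IBA looks harmful. This rests on one site, but your guide could well recommend the loser.

Use the dishes to find doses, and add a trial in normally watered sleeves before cutting any component. Include untreated seed, the single treatments, acid plus GA, and the triple treatment regardless of its dish rank, with about 70 seeds each. For the triple, use 95% acid for 120 minutes, neutralize, wash and dry, soak in 100 mg/L GA for 24 hours, dry, and coat with 3% IBA powder. Base the guide on live seedlings after at least two months.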